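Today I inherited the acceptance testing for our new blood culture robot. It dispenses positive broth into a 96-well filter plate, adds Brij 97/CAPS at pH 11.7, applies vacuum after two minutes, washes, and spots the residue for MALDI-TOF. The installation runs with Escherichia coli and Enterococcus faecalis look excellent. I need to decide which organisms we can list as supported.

I cannot let those two stand for their Gram groups, because walls do not reliably predict buffer tolerance. This chemistry reportedly lyses Cutibacterium acnes, thick wall and all, and often Neisseria meningitidis, so the vacuum would pull their proteins into the waste.

Experience elsewhere is mixed, so I will run seeded blood bottles for every proposed species, with E. coli as control, after checking that their colonies identify. For persistent failures, I will filter matched blood-free suspensions exposed to buffer or saline. Any species failing only with buffer goes to subculture until we validate gentler chemistry.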